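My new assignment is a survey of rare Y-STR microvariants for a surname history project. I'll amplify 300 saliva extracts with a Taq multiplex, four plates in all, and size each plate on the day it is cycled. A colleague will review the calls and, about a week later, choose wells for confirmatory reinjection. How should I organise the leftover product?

Confirmation assumes that the leftovers stay as they were, yet the end of a programme doesn't inactivate anything. Where reaction remains possible, time removes the starting material and substitutes a derivative, however finished it seemed. Even a sturdy trifluoromethyl group can turn into a carboxylic acid over weeks in wet solvent, leaving a crystallographer fitting the wrong molecule.

My supposedly finished molecule is the A-tailed allele, and it will be sharing a well with polymerase and spare nucleotides. If it lengthens, reinjection could overturn a correct call or create exactly the sort of variant we're seeking.

Some primer and master mix combinations do yield a peak one base above the allele, even at 4°C, probably through a second untemplated addition by Taq. It can eventually be the only peak left. I won't boost the enzyme or final extension beyond what full tailing needs, since both favour it. As each plate finishes, I'll remove the first injection's aliquot and bring the rest to about 3 mM EDTA, using 1 µL of 30 mM stock per 9 µL. Every reinjection gets compared with its fresh trace, and if one has shifted, I'll reamplify.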